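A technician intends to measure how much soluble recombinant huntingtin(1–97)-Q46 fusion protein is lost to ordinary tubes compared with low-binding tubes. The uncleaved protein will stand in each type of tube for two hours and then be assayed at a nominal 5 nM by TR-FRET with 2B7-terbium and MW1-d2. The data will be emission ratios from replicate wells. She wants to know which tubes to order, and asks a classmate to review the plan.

**1. What would a hasty review get wrong?**

It would see huntingtin, TR-FRET and 5 nM, predict blank wells, and tell her to use a hundred times more protein. That advice belongs to aggregate detection. MW8/MW8 TR-FRET detects nothing from recombinant huntingtin(1–97)-Q46 aggregates below roughly 40 nM monomer equivalents, so those measurements call for several hundred nanomolar to 1 µM, or for the much more sensitive washed MSD format. The limit does not apply to every huntingtin assay read by TR-FRET.

**2. Which fact settles whether her concentration is suitable?**

She is measuring soluble mutant huntingtin with 2B7/MW1. That assay works at 1 nM, and low nanomolar samples suit it. Starting from 5 nM, even a loss of half would leave 2.5 nM to measure. A much higher concentration could also hide what she wants to see, because a tube wall that binds a limited amount of protein removes a smaller fraction from a concentrated solution. She has no reason to change either the concentration or the format.

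**3. How should she carry out the comparison?**

She should use the ordinary procedure.

1. Prepare one solution of the fusion protein and put equal volumes into several tubes of each type.
2. Hold all the tubes at the same temperature for two hours.
3. Just before plating, make a fresh standard series in the same buffer, bracketing the expected concentrations.
4. Plate samples, standards and buffer blanks in replicate, with the samples at a nominal 5 nM final.
5. Add the laboratory's usual 2B7/MW1 mix, incubate for the usual time and read the emission ratios.
6. Convert the ratios to concentrations using the standards, and calculate percent recovery as 100 × measured concentration / 5 nM.

She should go ahead at 5 nM and order the tubes with the higher recovery, or the cheaper ones if the two types agree within replicate scatter.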